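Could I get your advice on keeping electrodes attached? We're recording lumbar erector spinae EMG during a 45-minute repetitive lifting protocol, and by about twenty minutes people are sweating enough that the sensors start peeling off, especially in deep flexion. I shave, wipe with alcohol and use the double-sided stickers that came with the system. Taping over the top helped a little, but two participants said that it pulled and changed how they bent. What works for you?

I'd add a skin adhesive under the sensors and replace the tape across the top with small, stretchy patches applied while the participant is bent forward. Lumbar skin lengthens a lot in flexion, so anything stuck on in upright standing will pull and start lifting at the edges.

Shave, abrade lightly, wipe with alcohol and let the skin dry completely. Then apply a thin coat of Mastisol or tincture of benzoin where the adhesive will sit, keeping the electrode contact areas clear, and wait 30 to 60 seconds until it is tacky. Ask about adhesive allergies first, as both can cause dermatitis. Skin-Prep or Cavilon barrier film is gentler, though less sticky.

Mark the sites upright, then attach the sensors in moderate flexion and press for 30 seconds. Cover each with its own piece of kinesiology tape or Hypafix, extending about 2 cm beyond the sensor, with rounded corners. Lay it on without stretch, with the participant near full flexion, and don't bridge the spine or neighbouring sensors. Allow 10 to 15 minutes for the bond to develop, and have them try a few deep bends to check for pulling.

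Reduce the sweat too, with a fan, a room at around 18 to 20 °C if your protocol allows, and blotting above the sensors during pauses. Ask people to skip moisturiser that day, and keep waistbands clear.

If rigid sensors still peel, switch to disposable Ag/AgCl electrodes made for exercise testing, on short leads with slack loops, provided your system accepts them. They follow the skin better and let you mount the transmitter on the flank.

Pilot the full 45 minutes on someone who sweats heavily. Outline each sensor so you can replace it accurately, and record a standard reference hold before and after, plus after any replacement. Sweat can lower amplitude even with secure sensors, although fatigue will also affect that comparison.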